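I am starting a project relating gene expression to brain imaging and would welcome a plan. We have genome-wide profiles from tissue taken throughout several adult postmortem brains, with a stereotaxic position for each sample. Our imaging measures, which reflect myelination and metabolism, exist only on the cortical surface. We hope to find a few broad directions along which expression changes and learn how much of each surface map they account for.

Learn the directions from all your tissue, including subcortex, brainstem and cerebellum. Trimming to cortex seems natural, but cortical expression varies comparatively little. A fit guided by position can use the large differences between structures to find axes that also cross the cortex.

1. Remove donor effects with all structures together. Normalizing each structure separately would erase the useful contrasts.
2. Run partial least squares with centered expression as X and standardized (|x|, y, z) as Y. Cross-validate the component count, expecting about three, and check held-out donors.
3. Refit on everything and calculate scores T = XR, where R is the fitted rotation matrix.
4. Select cortex at this point, interpolate its scores onto the surface, and average scores and imaging measures in matching parcels.
5. Regress each measure on the scores jointly, with spin tests and a coordinates-only baseline.

The benefit rests on a single atlas and may partly reflect sample count. Measure it yourself by repeating the fit with cortex alone and bootstrapping the R² difference.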